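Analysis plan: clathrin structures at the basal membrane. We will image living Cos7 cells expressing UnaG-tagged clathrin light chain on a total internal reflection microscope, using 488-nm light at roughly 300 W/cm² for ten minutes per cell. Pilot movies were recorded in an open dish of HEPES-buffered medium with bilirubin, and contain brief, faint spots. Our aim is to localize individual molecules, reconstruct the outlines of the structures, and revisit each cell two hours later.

All recordings will use an oxygen scavenger together with bilirubin. Immediately beforehand, we will add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin to a generous volume of phenol-red-free, high-glucose DMEM containing 75 mM HEPES (pH 8) and 2% w/v glucose.

An open dish seems sensible because UnaG goes dark through photo-oxidation of its bilirubin. However, blinking persists with scavenger, while off-switching slows about fivefold and each event yields more photons. In air, many events escape detection, and prolonged exposure at this intensity can halt intracellular movement. Evanescent illumination leaves the switching chemistry unchanged.

Exposures will exceed 150 ms where motion permits. We will reduce bilirubin if spots overlap, and restore growth medium after each recording.

Before pooling data, we will compare photons per event with and without scavenger. Evidence for cell protection is limited to one line under epi-illumination, so we will follow illuminated and unilluminated cells for several hours, scoring organelle movement, shape and viability staining. Survival alone will not be reported as normal physiology.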